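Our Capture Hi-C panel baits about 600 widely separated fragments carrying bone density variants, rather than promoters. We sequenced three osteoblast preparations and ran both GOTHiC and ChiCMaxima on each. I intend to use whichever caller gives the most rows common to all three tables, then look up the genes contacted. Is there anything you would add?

I would change the selection rule. Scattered variant baits are sampled sparsely, just as promoters are, so real contacts often reappear a few fragments away. Counting identical rows will probably favor GOTHiC, which reaches about half agreement on promoter panels, against under a tenth for ChiCMaxima. Yet its calls can coincide less often with active chromatin.

For each caller, set aside trans and bait-to-bait pairs. Calculate each call's distance to the closest call from that bait in each other preparation. Let those distances guide a common tolerance, trying 20 kb first, and retain calls supported in all three. Give strict and tolerant percentages with their denominators.

Then compare H3K27ac, H3K4me1 and CTCF enrichment, dividing the share of other ends on peaks by the share among all mappable non-bait fragments. Caller performance is inconsistent across labs, so also view normalized, smoothed profiles from your own panel.

Treat contacted genes as candidates, because a 20 kb allowance cannot separate neighboring promoters or individual enhancers.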